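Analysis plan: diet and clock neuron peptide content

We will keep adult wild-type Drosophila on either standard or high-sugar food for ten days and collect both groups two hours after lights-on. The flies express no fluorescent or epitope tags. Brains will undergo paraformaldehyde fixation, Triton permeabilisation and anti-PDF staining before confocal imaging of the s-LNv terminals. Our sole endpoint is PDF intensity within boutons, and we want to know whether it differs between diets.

Conventional fixation and detergent staining has a drawback at these terminals: many thin filopodia can be missing from the resulting images. That matters when protrusions are the outcome. Our endpoint is endogenous peptide within boutons, and with no tag to image, we need antibodies to get inside the cells. Fixation and permeabilisation are therefore appropriate. We will stain both diet groups together, acquire them at identical unsaturated settings and subtract background blind to diet. We will proceed with the fixed preparation and compare mean bouton intensity, treating each brain as one replicate.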